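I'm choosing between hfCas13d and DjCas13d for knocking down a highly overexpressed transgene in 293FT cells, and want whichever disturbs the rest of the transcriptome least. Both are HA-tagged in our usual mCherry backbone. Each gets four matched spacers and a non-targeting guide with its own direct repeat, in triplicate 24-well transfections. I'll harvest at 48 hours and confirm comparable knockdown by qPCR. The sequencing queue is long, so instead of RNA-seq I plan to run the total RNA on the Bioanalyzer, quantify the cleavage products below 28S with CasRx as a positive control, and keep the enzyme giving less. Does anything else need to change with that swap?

After transfection, each enzyme accumulates, loads its guide and meets an abundant target. Once activated, it can cut whatever exposed RNA it encounters. A bystander mRNA cut once loses the protection of its cap or tail and is soon degraded, leaving nothing recognisable on a Bioanalyzer trace. A ribosome is mostly folded RNA shielded by protein, and it yields discrete fragments only if the enzyme can reach and cut one of a few exposed sites. At 48 hours, the trace therefore records how well each enzyme attacks those particular sites.

For hfCas13d, a CasRx derivative, that is a plausible proxy for collateral activity relative to its parent. DjCas13d is a different orthologue, whose nucleotide preferences and access to the ribosome need not be the same. It could damage mRNAs while leaving 28S nearly intact, and so win the comparison while being the more disruptive enzyme. The CasRx control shows that CasRx fragments are detectable, but cannot establish that fragments track mRNA loss equally for both candidates. Both might also give clean traces, leaving the choice to noise.

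Other explanations are reasonably covered. The shared backbone and tag limit construct differences, four matched spacers guard against one unusual guide, and confirming comparable knockdown prevents an inactive enzyme from looking specific. None of these measures bystander messages, although the RNA already being collected can do so. The reference needs care, because an ordinary housekeeping transcript may fall along with everything else and conceal the loss. Mitochondrially encoded transcripts sit behind membranes that exclude the enzyme, making them a safer denominator.

The selection criterion should therefore change with the swap. Extend the planned qPCR to a small panel of endogenous mRNAs plus mCherry, which reports specifically on transfected cells, normalising to mitochondrial RNA and comparing each enzyme with its own non-targeting control. Keep the enzyme that preserves those messages better at comparable knockdown, even if the 28S traces favour the other. If the panel cannot separate them, treat them as tied on gross collateral damage and take the one with stronger knockdown.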